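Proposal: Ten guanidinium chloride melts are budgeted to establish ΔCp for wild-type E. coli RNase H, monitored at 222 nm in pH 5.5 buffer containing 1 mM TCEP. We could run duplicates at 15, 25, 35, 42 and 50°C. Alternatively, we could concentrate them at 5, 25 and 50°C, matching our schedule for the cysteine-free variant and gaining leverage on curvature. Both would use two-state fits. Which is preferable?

Review: The second design has as many parameters as temperatures, so the curve's form is taken on trust. When a prescribed form is wrong, the fitted numbers move to accommodate it, and replication only makes them more convincing. Pooled genetic screens suffer this when log changes in strain abundance are assumed proportional to generations grown: where the relation curves, every replicate can return the same false hits.

Here the prescription is two-state unfolding, and the number that moves is ΔCp. Your extra leverage comes from 5°C, where this protein's apparent stability lies roughly 1 kcal/mol above the curve extrapolated from warmer melts. You would lose about a quarter of ΔCp with no misfit to warn you.

The reason is a plateau in the wild type's apparent ΔG below 15°C. Its mechanism is unresolved, and neither TCEP nor overnight equilibration removes it. Because it hinges on a single cysteine, the variant's schedule does not transfer. Adopt the five-temperature design, confirming native baselines and solubility at the warm end. Treat any colder melt as a test against the extrapolation, and estimate ΔCp from 15°C and above.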